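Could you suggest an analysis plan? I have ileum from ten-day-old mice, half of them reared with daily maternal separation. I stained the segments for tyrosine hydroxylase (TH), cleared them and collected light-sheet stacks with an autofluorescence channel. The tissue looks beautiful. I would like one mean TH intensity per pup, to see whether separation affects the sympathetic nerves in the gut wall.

Start by reconstructing each segment's surface in 3D from both channels, blinded to rearing. Even beautiful samples can have lost their outer muscle and its myenteric plexus, which barely shows in micrographs but removes much of the TH signal. Rotate each model, look for steps down to exposed submucosa, and keep only wall where the myenteric and submucosal plexuses are both complete.

With TH displayed, cut away bundles arriving from the mesentery. An autofluorescence outline can retain them, and they inflate the mean. Then divide summed TH by the remaining wall's volume, excluding mucosa and lumen.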